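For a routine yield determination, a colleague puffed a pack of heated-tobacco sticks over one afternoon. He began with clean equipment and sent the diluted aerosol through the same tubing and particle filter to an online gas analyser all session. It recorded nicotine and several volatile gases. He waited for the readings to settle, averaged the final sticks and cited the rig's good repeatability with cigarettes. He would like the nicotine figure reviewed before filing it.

One filter and one length of tubing served the entire pack. Every reported stick was therefore measured through its predecessors' condensate, which can absorb nicotine and give it back slowly. Readings may settle well below the true yield, and repeatability with cigarettes offers no protection.

He should overlay nicotine and a volatile gas, such as acetaldehyde, for each stick. On a clean path they peak together. The sticks to keep run from the first until just before nicotine becomes delayed or diminished. As an unvalidated working rule, he can stop when the delay grows by more than one measurement interval, or yield drops by more than twice the standard deviation of replicate first sticks.

Each yield is total diluted flow times the time integral of background-subtracted mass concentration, tail included, at a common temperature and pressure. He should report the mean and spread of several short runs, with washed lines and a fresh filter for each.

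Support for this explanation is mostly qualitative. He can test it by checking whether air-only puffs release nicotine and whether cleaning restores the original peaks.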